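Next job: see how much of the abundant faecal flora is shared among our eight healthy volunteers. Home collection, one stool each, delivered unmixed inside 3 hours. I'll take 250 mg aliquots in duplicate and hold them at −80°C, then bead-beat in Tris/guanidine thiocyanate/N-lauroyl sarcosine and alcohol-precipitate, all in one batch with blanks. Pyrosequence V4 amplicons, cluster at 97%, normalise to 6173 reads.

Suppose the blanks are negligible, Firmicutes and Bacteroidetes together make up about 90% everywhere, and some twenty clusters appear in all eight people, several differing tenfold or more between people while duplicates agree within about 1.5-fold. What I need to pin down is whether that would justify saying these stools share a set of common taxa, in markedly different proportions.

The obvious reading is that these stools share about twenty clusters, and that several of those occupy very different fractions of the community in different people. Negligible blanks argue against the shared set coming from reagents, and a single extraction batch with equal read depth makes the samples comparable.

What could undo it is that the stools are unmixed. Surface and interior can differ, so a 250 mg piece might misrepresent its specimen. To explain the result, patchiness would have to produce tenfold swings in abundant taxa within a stool. The duplicates are separate pieces of unmixed material, so their 1.5-fold agreement already includes local patchiness along with extraction and sequencing noise. Adjacent pieces could understate variation across the whole stool, so I'll take the two from separate spots, but the gap between 1.5-fold and tenfold is wide. Patchiness also cannot put a taxon into a person who lacks it. It would more likely make me miss a shared one.

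Depth is adequate for this comparison. A cluster at 5% gives about 310 reads and one at 0.5% about 31, a difference far beyond counting error.

The obvious reading holds. I would report that these eight stools share some twenty 97% clusters at a depth of 6173 reads, with several differing at least tenfold in relative abundance, even though Firmicutes and Bacteroidetes together dominate every sample.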